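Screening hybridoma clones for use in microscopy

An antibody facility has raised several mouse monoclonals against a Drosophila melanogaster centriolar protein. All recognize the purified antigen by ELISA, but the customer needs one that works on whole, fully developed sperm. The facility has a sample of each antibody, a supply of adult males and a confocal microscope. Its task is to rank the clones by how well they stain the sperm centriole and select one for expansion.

The usual screen detects every clone with goat or donkey anti-mouse IgG and looks for a spot at the nuclear base. Here that can pass even useless clones, because most such secondaries bind the centriolar region of mature sperm unaided. Changing the dye is no remedy, and overlap with a centriole marker does not establish specificity. Build the screen around detection reagents that contain no whole mammalian IgG.

1. Obtain an anti-mouse conjugate made of alpaca VHH or chicken IgY, and check that it recognizes each clone's subclass. This choice matters most.
2. Squash seminal vesicles, fix in methanol and block with BSA.
3. Qualify the conjugate alone on mature sperm, using the incubation and imaging settings planned for the screen. Accept only a reagent and dilution that leave the nuclear base unlabeled. Spermatocytes and early spermatids cannot substitute, since they can be clear with a conjugate that marks mature sperm.
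4. Apply each monoclonal to its own slide, then wash. Include a slide with matched nonimmune mouse IgG, because the primaries might also bind nonspecifically.
5. Add the conjugate overnight at 4 °C. Give three five-minute washes in PBS containing 0.1% Triton X-100, followed by three in PBS. Counterstain DNA and mount.
6. Image all slides alike, and rank only clones whose signal exceeds the controls. Poc1B-GFP can locate the mature centriole, which loses most other markers.
7. Verify the favored clone against sperm lacking the antigen or against a fluorescently tagged version of it. If every clone is negative, consider that the antigen may be lost during maturation.

Support for VHH and IgY is qualitative and covers few products, which makes step 3 essential. The binding mechanism is unknown, so serum blocks, brief incubations and Fab fragments cannot be assumed to help. The facility has no reason to change its IgG secondaries for other tissues or species.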